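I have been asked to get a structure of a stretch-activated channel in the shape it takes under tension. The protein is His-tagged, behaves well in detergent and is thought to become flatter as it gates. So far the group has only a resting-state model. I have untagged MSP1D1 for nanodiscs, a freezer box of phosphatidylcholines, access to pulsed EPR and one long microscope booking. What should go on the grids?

The choice that counts is to try DSPC first and assemble it cool, although it melts around 55 °C. My instinct was to match a flat protein with a short lipid, but that is liposome reasoning. In discs, DMPC and DOPC leave MscL shut, while DSPC favors expansion, perhaps because too few lipids must cover a fixed area. That is only one channel, so I need to test mine.

I'll dissolve lipid in 20 mM cholate with 0.05% DDM and mix channel, scaffold and lipid at 1:1:80, checking that several lipid rings will fit. After 40 minutes on the bench come adsorbent beads overnight at 4 °C, then nickel resin. DOPC gets identical treatment. I'll resist warming or adding lipid for yield, since either might weaken the effect.

Before freezing anything, I'll spin-label a moving helix and compare its DEER distribution P with the simulated resting distribution Q, both normalized. I want repeat preparations to show smaller Σ√(PQ) than DOPC, and more area between the cumulative curves. Then I'll collect generously and classify without symmetry.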